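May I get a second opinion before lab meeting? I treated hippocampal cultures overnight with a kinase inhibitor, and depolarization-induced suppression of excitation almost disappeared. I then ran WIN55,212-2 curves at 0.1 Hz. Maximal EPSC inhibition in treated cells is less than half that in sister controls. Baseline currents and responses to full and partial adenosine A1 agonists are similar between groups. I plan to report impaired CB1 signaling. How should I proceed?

Go ahead as planned. WIN misleads when its curve looks normal, because a high-efficacy agonist can conceal a serious loss, and then 2-AG and THC are needed before calling CB1 intact. Your WIN maximum has already fallen, so the impairment is in plain view.

Fit logistic curves to 100 × (1 − drug amplitude/baseline amplitude), compare maxima and EC50s, and report reduced CB1 function without inferring receptor numbers. Labs report mixed results on WIN's sensitivity to impairment, so check that your drop holds in each culture batch.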